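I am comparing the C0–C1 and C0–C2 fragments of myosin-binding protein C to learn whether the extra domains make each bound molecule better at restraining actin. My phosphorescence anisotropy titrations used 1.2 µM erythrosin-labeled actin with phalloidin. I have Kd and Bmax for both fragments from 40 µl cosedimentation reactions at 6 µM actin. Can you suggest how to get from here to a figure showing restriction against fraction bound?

Measure the horizontal axis first. Pellet both fragments with 1.2 µM actin throughout your titration range, using 200 µl and the spectroscopy's label, phalloidin, buffer and temperature. Plot restriction against the resulting bound fragment per protomer.

Constants obtained at 6 µM may hold for one fragment yet fail for the other, even with the necessary depletion correction. Overstating occupancy twofold would halve that fragment's apparent effect per molecule, distorting the contribution of the extra domains. Evidence on how often this happens is limited, so compare each measured curve with its prediction.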